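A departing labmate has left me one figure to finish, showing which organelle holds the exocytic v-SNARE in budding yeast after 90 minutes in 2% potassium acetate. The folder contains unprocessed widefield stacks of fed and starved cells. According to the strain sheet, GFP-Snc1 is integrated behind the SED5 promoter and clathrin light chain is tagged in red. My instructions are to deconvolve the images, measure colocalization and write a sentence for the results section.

Before I process anything, I should ask whether this strain can show the organelle at all. It probably cannot. So little Snc1 rarely forms visible foci after acetate treatment, and clathrin is shed from the starved Golgi. I would be correlating two diffuse signals, and deconvolution cannot fix that. Meanwhile Snc2, untagged here, could be sitting on an enlarged trans-Golgi network.

The figure needs a strain with one GFP at the amino terminus of Snc2, expressed from its own locus with the SED5 promoter. For red I want something anchored through the bilayer, so Drs2 gets a carboxy-terminal triple mCherry.

Once fed cells show the expected four to six Golgi spots, I will image at 20 and 90 minutes, capturing the full cell volume every ten seconds. I will tally cells with foci in each channel and afterward test whether the colors really coincide.

The old stacks can show whether Snc1 disperses in our background, which matters because the evidence comes from only one. My sentence will name the paralog and make no claim that Snc1 is inactive.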